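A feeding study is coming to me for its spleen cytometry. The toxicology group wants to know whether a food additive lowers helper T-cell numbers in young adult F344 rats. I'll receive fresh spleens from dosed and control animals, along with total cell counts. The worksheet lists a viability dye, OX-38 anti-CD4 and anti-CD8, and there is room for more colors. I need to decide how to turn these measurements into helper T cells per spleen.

The natural first move is to multiply the CD4-positive lymphocyte fraction by the cell count. I expect that to run high. Most marginal zone B cells in LEW rats carry CD4, and the same should be expected of the related F344 strain and with OX-38. Many of those B cells are as bright as T cells, so a tighter gate won't separate them. If the additive reduced marginal zone cells, I could end up reporting a T-cell loss that never occurred.

I'll add CD3 to every tube. On one control spleen, I'll also stain unseparated cells for CD4, CD45RA, HIS57 and TCR, with an isotype control and a singlet gate. That will show whether our CD45RA-positive, HIS57-positive cells bind this clone.

Whatever that shows, a helper T cell on my worksheet will have to be CD3-positive, CD4-positive and CD8-negative. I'll take those events as a fraction of all live single cells, multiply by the live cell count for the spleen, and compare that number between dosed and control rats.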